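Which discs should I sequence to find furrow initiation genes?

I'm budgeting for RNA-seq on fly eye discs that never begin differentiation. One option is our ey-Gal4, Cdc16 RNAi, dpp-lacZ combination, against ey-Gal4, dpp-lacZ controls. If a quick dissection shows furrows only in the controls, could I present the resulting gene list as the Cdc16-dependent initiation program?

That list would credit Cdc16 with a block caused by the combined genotype. The knockdown alone lets a furrow form and progress poorly. With dpp-lacZ it fails to form, although reporter controls keep theirs, so your contrast includes the interaction.

Before making libraries, rear knockdown siblings with and without lacZ at a shared temperature that leaves scope for a worse defect. Compare furrow presence and the proportion of the eye field expressing Elav. Sequence reporter-free knockdowns and controls, and name the dataset for the defect those knockdowns show.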